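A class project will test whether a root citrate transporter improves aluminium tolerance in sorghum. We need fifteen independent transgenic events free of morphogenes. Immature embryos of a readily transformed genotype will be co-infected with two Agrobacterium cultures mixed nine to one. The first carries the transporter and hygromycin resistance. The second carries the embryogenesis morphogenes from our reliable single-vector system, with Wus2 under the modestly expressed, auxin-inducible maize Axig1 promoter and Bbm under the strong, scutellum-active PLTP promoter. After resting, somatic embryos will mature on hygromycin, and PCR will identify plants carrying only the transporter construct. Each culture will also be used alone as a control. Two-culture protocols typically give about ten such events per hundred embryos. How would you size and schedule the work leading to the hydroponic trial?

At ten events per hundred embryos, 150 embryos would do, and 300 would be comfortable. But I need to know why that rate should carry over to these constructs.

The plants I want come from cells that received the transporter without integrating the morphogenes. Those cells get their help mainly from neighbours. I know from the biology of these proteins that Wus2 can move between cells, whereas Bbm, as far as I know, acts mostly where it is made. Here the mobile factor has the modest promoter and the local one has the strong promoter. That suits a single vector, where the cell making both is the one to regenerate. It may supply too little Wus2 to the cells next door.

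Could the system's reliability reassure me? No, because it would be just as reliable if nothing ever left the expressing cell. Plentiful resistant embryos wouldn't reassure me either, since cells carrying both constructs would produce them, and I would only discard those at PCR. Hygromycin escapes are a lesser matter, as PCR catches them too. The nine to one mixture makes transporter-only cells common, but cannot make them embryogenic.

Transient morphogene expression might rescue some, and this cooperative genotype may give a few unaided. So a handful of clean plants would not show that the helper works. The transporter-only control already provides that baseline, provided I compare clean events per starting embryo.

I think a yield well below ten percent is more likely than not, though I can't put a firm number on it. Discovering that after regeneration would cost about three months, while changing a promoter costs a few weeks.

I will rebuild the helper with Wus2 under strong PLTP control, then run about a hundred embryos with the mixture alongside the planned controls, genotyping the first shoots. Staggered donor plants will supply the main batch, provisionally 300 embryos, resized from that result to aim for twenty independent events. Allowing for regeneration and a seed generation, I would pencil in hydroponics at twelve to fourteen months.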